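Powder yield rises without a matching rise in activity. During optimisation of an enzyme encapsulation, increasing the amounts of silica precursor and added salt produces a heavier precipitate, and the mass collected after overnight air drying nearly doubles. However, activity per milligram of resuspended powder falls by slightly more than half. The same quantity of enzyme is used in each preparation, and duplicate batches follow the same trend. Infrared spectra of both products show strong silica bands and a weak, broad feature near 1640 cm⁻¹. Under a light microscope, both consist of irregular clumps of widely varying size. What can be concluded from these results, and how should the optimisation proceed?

The extra mass is most likely silica, salt or retained water, which dilutes a similar amount of active enzyme. Nearly twice the mass at slightly less than half the activity per milligram means that total recovered activity is about the same or a little lower. The change has therefore brought no demonstrated benefit, and powder yield is the wrong quantity to optimise.

These results cannot show how much enzyme was captured or what fraction remains active. Capture may already have been nearly complete, it may have stayed poor despite the heavier precipitate, or improved capture may have been offset by inactivation or slower substrate diffusion. The 1640 cm⁻¹ feature does not settle this, because water bending overlaps the protein amide I band, and irregular clumps say little about pore structure.

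Repeat both preparations with these measurements:

- Assay protein and activity in the starting solution, supernatant and washes, using enzyme-free preparations as blanks. Little unbound protein under the original conditions would mean that extra silica had nothing more to capture.

- Wash a weighed portion with water and dry it to constant mass, alongside an unwashed portion. This separates the contributions of soluble salt and moisture.

- Compare activity before and after gentle grinding, keeping the suspension mixed during sampling. An increase points to diffusion limits.

- Release the enzyme and measure activity per milligram of protein, alongside stock exposed to the same release conditions. A lower value suggests damage during encapsulation or drying, which assaying the wet precipitate helps distinguish.

Then return to the original recipe and vary precursor and salt independently, for example with half, the same and one and a half times the precursor, each with and without added salt. Hold pH, mixing and drying constant. If capture is poor, adjust pH or try a polyamine additive. Acidic or near-neutral proteins can be poorly captured in Tris at pH 7, probably because they attract anionic silica weakly. If that applies, 50 mM glycine at pH 7.4 may work better, but monitor the weakly buffered pH and assay the supernatant again. If drying causes the loss, try trehalose.

Choose the lowest precursor level that gives high total activity recovery with acceptable leaching and storage stability. The heavier formulation is worth keeping only if it protects the enzyme better.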